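Reading quickly, I'd have called a noncoding locus a regulator if deleting it changed the gene next door. But the deletion can take out transcription terminators while sparing promoters. New RNAs then spill into the neighbour, and possibly cause the change themselves.

My other reading concerns bacterial small RNAs. The same few bases can pair with two places on a messenger, so mutating them cuts both links, and restoring just one can make genuine pairing look false. The errors point in opposite directions, but each comes from an edit that reaches beyond its target.

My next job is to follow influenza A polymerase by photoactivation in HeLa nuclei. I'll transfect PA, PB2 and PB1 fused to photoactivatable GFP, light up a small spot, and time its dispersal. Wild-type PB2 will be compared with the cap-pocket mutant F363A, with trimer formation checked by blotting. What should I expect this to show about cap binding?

I too am relying on an edit staying within bounds. Cap binding is my intended target, and association with host RNA polymerase II (Pol II) corresponds to the terminator or the second pairing site. In 293T cells, F363A assembles well but loses most of that association, and moves about fourfold faster by photobleaching. The lost contact probably accounts for some of this. I therefore suspect that my mutant spot will disperse faster even if caps hardly restrain it, though I can't carry the size over to different cells and optics.

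I'll capture the complexes from HeLa through PB1 and measure endogenous Pol II per complex. I'll put F404A alongside, since it retains Pol II and wild-type mobility in 293T cells. Its cap-dependent activity differs from lab to lab, so ordinary dispersal will count against a role for caps only after I've shown that my construct lacks cap binding and cap-dependent transcription.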